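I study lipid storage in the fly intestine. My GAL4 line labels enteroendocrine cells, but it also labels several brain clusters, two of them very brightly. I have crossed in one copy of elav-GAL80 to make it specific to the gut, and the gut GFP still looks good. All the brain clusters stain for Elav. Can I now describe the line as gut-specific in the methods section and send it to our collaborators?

Dissect the nervous system first. Elav staining does not establish that a neuron makes enough GAL80 to bind its GAL4, so your two brightest clusters could escape. Repression depends on the pairing and cell type, and I cannot predict yours with confidence.

Image brains and nerve cords from this exact genotype beside siblings without GAL80, using identical settings and an Elav co-stain. Inspect fibres as well as cell bodies. If neurons remain green, try a second GAL80 copy and reimage, including the gut. Describe only the pattern you actually see.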